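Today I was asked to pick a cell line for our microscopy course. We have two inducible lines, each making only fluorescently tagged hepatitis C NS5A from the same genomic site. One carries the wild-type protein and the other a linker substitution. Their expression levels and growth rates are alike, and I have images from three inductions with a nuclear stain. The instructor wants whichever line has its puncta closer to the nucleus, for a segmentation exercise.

Do I need more controls? If these were replicons and the mutant replicated poorly, I would want unrelated mutants with equally low replication and protein levels beside it. But these cells make NS5A alone, so there is no viral replication to differ between them. The question is also about these very lines. A direct comparison will answer it.

I will hide the sample names, choose fluorescent cells at random and use one set of detection settings. For every punctum, I will measure the shortest distance to the nuclear boundary, then take each cell's median. I will count puncta separately, so that I do not mistake a sparse cell for a clustered one. Then I will average the medians within each induction and recommend the line with the shorter distances.

Reports on NS5A localization are mixed, so I should check that the ranking holds in all three inductions. My note to the instructor will describe these two lines only, since a claim about replicating cells would need its own experiment.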